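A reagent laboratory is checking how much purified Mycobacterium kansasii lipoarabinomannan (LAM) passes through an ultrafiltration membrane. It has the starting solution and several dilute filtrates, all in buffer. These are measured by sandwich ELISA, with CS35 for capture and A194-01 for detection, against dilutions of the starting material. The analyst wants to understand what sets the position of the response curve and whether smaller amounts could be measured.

Signal requires both antibodies to find usable arabinan termini. Let C be the LAM concentration and f the fraction of termini blocked by esters such as succinate. Accessible sites then scale as C(1 − f), so weak signal from untreated material reflects masking as well as scarcity.

If signal depended only on that product, removing esters would shift the curve by 1/(1 − f), or 1.5-fold when f is one third. A sandwich, however, needs several contacts on one molecule, which can magnify the effect. Deacylation can move saturation down roughly eight- to tenfold. Masking is the likely explanation, although aggregate dispersal may contribute.

Signal also depends on retention. Passive adsorption appears to need the anchor's fatty acids, so it falls after deacylation. Capture through arabinan has no such requirement.

It follows that one should hydrolyze the esters and retain antibody capture. Expose starting material to 0.25 N NaOH, beginning with two hours at 37 °C, then neutralize and desalt. Against a mock-treated portion of equal recovered carbohydrate, measure G = EC50(native)/EC50(deacylated), because this species may behave differently. If G clearly exceeds one, process filtrates and standards identically, and determine the detection limit from the blank mean plus three standard deviations.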